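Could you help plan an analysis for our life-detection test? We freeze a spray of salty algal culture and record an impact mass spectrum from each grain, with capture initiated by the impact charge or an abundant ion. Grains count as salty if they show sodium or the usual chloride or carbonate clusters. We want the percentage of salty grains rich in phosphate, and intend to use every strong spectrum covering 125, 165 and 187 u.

Sort by trigger mode before counting. Your screen misses a gap at low mass: captures initiated by Na⁺ omit sodium, so phosphate grains, lacking the other qualifying clusters, may never be labelled salty. If your phosphate spectra are disproportionately impact-triggered, report k/N, where N counts only impact-triggered salty spectra and k counts the phosphate ones among them. Attach an exact binomial interval, and give the unrestricted percentage as a low estimate. This overcorrects if phosphate grains trigger on impact more easily. Evidence for the loss is thin, so reclassify complete spectra cropped just after sodium.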